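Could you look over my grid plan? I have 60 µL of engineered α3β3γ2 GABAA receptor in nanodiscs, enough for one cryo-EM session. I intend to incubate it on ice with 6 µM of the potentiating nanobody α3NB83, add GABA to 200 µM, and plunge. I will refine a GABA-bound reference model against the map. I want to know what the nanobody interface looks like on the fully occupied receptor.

The change that matters most is to put GABA in first. When α3NB83 goes in ahead of it, one of the two agonist pockets ends up closed without visible GABA, although the nanobody binds away from both. Your reference model could then carry two ligands into a map that supports one.

1. Preincubate the receptor with 200 µM GABA. Then add your 6 µM nanobody, which is within the working range of 5 to 7 µM. It still binds, and this order gives density in both pockets.
2. In the map, list every subunit the nanobody touches, counting small contacts too. The pocket at risk belongs to the contacted β subunit.
3. Set a contour at which GABA is strong in one pocket, and examine the other without changing it.
4. Keep each reference ligand only if it has density. A closed loop C, the pocket's lid, and a backbone matching the reference are insufficient. Equally, absent density leaves room for low occupancy.

The nanobody probably tilts the β subunit and closes the lid before GABA can enter. That is unproven, and GABA could be inside but poorly resolved.

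If you ever need your original order, split one preparation into replicates of both orders, with a silent-binder control such as α3NB77 and a nonspecific-binding control. Measure radiolabeled GABA binding without washing, at your grid concentrations and times. Consistently lower binding with nanobody first, down to roughly half, indicates real occupancy loss and calls for GABA first. Equal binding means you should revisit map quality before calling a pocket empty. If background makes you reduce GABA, stay near saturation, and remember that a deficit there may not carry over to grids.

For this session, use the whole sample with GABA first, and confirm both ligands before describing the receptor as fully occupied.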